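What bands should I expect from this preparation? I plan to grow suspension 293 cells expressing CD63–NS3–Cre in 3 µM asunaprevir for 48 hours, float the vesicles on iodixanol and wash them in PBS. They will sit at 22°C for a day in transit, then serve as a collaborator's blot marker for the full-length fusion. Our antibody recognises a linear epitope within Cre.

You needn't fear that fusion will hide the epitope, as a linear one should be exposed on a denaturing blot. Your sequence of inhibiting, washing and warming does resemble schemes that leave a reaction to be completed after purification, where it may never restart. With this construct, for unknown reasons, even 72 warm hours releases no appreciable cargo. Anyone who wants free Cre should therefore omit asunaprevir during production.

That only causes trouble when the cut is wanted, however, and your product is a marker for the uncut protein. These are just the conditions that supply it. Keep the drug at 3 µM and send the vesicles as planned. Expect almost exclusively fusion, roughly 60 kDa above the position of free Cre depending on construct and glycosylation, with little or no free band after the journey.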